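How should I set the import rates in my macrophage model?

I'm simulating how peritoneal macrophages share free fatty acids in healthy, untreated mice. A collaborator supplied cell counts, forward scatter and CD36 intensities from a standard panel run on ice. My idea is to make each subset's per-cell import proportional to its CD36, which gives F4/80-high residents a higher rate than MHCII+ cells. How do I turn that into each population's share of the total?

Replace those weights first, because their order is probably backwards. Small MHCII+CD206+ cells take up more BODIPY C16 than the large residents even though they show less CD36 on ice. Scaling by size repeats the mistake. MHCII-high cells add surface CD36 within 20 minutes at 37 °C, so cold intensity need not describe a cell that is importing lipid. An internal reserve is one possible explanation.

Ask your collaborator for the following.

1. Get direct uptake values, which matter most. Use one million cells in 200 µl RPMI with 0.5 mM BSA, 5 µM BODIPY C16, 5 nM TMRM and 20 nM MitoTracker Deep Red for 20 minutes at 37 °C. Wash twice in cold buffer containing BSA, stain for viability and surface markers, including MHCII and CD206, and acquire without delay.

2. Stain a fixed, permeabilized portion for two hours at 4 °C with Fc block. Expect more CPT1A and SDHA in the high-uptake cells, and more ACC1 and G6PD in residents.

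3. Look up Cd36 and Pparg in any matching expression data. Both should favor MHCII+ cells.

4. Measure CD36 on cold and 20-minute-warmed portions. Subtract background and divide warm by cold within each subset, or the numerous residents will hide the change. Anything reliably above one suggests your original input understated availability.

5. Inspect the mitochondrial dyes. The high-uptake cells should have greater potential with comparable mass.

Now let u be a subset's mean background-subtracted BODIPY signal and n its cell count. Its share is n × u divided by the sum of n × u across subsets. Calculate this mouse by mouse. Residents may still dominate the total through sheer numbers.

Treat these as relative weights for probe uptake. They do not give oxidation rates or CD36-specific transport, and you would need fresh measurements to model inflammation.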